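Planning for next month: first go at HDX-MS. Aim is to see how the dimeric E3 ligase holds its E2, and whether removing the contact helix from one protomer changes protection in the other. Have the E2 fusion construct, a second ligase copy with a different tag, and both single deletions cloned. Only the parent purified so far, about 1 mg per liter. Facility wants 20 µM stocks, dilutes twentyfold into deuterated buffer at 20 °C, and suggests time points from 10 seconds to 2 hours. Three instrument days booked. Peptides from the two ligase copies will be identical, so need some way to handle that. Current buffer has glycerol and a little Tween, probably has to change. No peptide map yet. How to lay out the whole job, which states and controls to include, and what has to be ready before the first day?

I'd grow one ligase copy in 15N medium so that its peptides separate by mass, and spend day one on mapping and a pilot, leaving two days for comparisons. Confirm now that the facility's software handles 15N. Labeling means expressing the copies separately, mixing them and purifying through both tags, so test assembly this week, including both deletions. If they won't assemble, coexpress unlabeled copies and accept averaged uptake, which halves any change confined to one protomer.

The main risk is that dimers which mix readily can also scramble afterward. Even if the parent is stable, E2 contacts may help hold it together, so deleting the fused copy's helix could release the other copy. That copy could then form wild-type homodimers that bind the E2 and mask the loss of protection. Check by pull-down that each heterodimer survives storage and two hours at 20 °C and 1 µM, your labeling concentration. Check by SEC-MALS at 20 °C in your HDX buffer that each stays one species of the right mass, without free homodimer or larger assemblies. If one doesn't, ask for less dilution and shorter times, or link the copies, then recheck. Unchanged protection argues that the helix is dispensable only if that construct stays intact. Otherwise, report its uptake as that of a mixture.

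The core states are ligase alone, the intact dimer with E2 fused to one copy, and that complex with the helix deleted from either the fused or the opposite copy. Add free E2 to map its side of the interface. If time allows, include the deletion without E2 to reveal folding effects, and ligase with excess free E2 to check the tether.

Use 10 seconds, 1 minute, 10 minutes and 2 hours in triplicate. Five states make 60 injections, roughly 20 to 30 hours before blanks, so ask about overnight running. Include undeuterated and maximally deuterated controls, and interleave states you will compare directly.

Before day one, have about 100 µL of each 20 µM stock, plus a spare aliquot, checked by intact mass and activity. That is 0.2 mg per aliquot for a 100 kDa complex, but start with 4 to 6 liters per construct, because minimal medium and two columns cut yields. Drop Tween from the prep, pool only stoichiometric fractions, finish with cold SEC into 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, and test a freeze and thaw. A little glycerol is usually acceptable. Send the parent ahead for mapping if they'll take it, since poor coverage around the contact helix is best found early.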